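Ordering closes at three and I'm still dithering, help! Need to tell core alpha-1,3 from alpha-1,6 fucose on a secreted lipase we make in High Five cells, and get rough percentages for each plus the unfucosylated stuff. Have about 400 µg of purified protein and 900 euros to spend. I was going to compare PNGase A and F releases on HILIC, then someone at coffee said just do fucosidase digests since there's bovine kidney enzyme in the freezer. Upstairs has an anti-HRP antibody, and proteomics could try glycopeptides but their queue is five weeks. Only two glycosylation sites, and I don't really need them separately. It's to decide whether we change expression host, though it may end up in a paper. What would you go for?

Stick with PNGase A versus F on HILIC. Order PNGase A, plus whatever you lack of PNGase F, trypsin, 2-AB or procainamide labelling reagents, cleanup cartridges and a labelled dextran ladder. Add a little horseradish peroxidase as a core alpha-1,3 positive control, and an unfucosylated, GlcNAc-terminated standard such as G0. That should be feasible for 900 euros if you have the basics, but check labelling kit prices first.

PNGase F cannot release glycans carrying core alpha-1,3 fucose, whereas A can, which gives you a clear distinction. Bovine kidney fucosidase prefers alpha-1,6 but isn't strictly specific, so use it only as supporting evidence. It can also carry trace hexosaminidase, and losing GlcNAc shifts a peak about as far as losing fucose. Digest the G0 alongside under matching conditions, and if it moves, shorten the digest or use recombinant fucosidase.

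Take about 200 µg of lipase and save the rest. Reduce, alkylate and digest with trypsin, because conventional PNGase A works poorly on intact protein, then thoroughly inactivate the trypsin. Split into six portions for triplicates of each release. Incubate overnight at 37 °C in each supplier's buffer, usually around pH 5 to 6 for A and 7.5 for F. Remove peptides on C18, label and run. The peroxidase, treated identically, should give its main glycans only with A.

Take all your percentages from the A trace, using F to assign peaks, since subtracting yields between releases mixes in recovery differences. Shared peaks are unfucosylated or alpha-1,6 only, and your freezer fucosidase on the F pool will show which, provided it leaves G0 intact. Peaks unique to A are your alpha-1,3 candidates. Report four classes, because High Five cells often put both fucoses on one core. If peaks overlap, release exhaustively with F, recover the remaining glycopeptides and treat those with A to see the alpha-1,3 population alone.

An anti-HRP blot is worth doing while you wait for delivery. A lipase band that persists after PNGase F is an early warning about the host, though it won't give percentages. Join the proteomics queue too, with 50 µg set aside, for mass confirmation in the paper. The host decision needn't wait for it.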